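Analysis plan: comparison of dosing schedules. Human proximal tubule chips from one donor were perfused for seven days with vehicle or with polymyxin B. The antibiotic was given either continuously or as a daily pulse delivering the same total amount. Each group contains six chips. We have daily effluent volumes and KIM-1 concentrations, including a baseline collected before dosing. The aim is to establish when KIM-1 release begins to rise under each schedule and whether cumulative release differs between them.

Effluent KIM-1 will be the primary endpoint. This marker can mislead when a flat result for an unfamiliar compound is accepted because polymyxin B produced a rise. Another compound may kill cells without increasing release, so clearing it requires viability counts in the chips and confirmed exposure. Here the test compound is polymyxin B itself, which is known to raise KIM-1, and the question concerns the course of that response. The standard analysis therefore applies.

1. Calculate each day's release as concentration multiplied by effluent volume, and sum the seven days for each chip.

2. Fit log daily release with a mixed model containing group, day and their interaction, with log baseline release as a covariate and chip as a random effect.

3. Define onset as the first day on which release exceeds that of vehicle, after adjustment for multiple comparisons.

4. Compare cumulative release between schedules, using chips as replicates, and report the ratio with its 95% confidence interval.

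Conclusions will describe the timing and amount of release in this donor's cells.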